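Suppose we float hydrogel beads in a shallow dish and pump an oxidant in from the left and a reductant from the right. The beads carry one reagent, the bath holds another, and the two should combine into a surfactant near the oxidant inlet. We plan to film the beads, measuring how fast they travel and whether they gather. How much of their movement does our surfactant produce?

A bead's track records every current carrying it, including any the feeds create. In one amine-aldehyde oil emulsion, opposed 2 M acid and base feeds drive twin vortices even when no surfactant product can form, although clustering needs that product. Our feeds differ, so we must check. Hold feeds and depth constant, leave out the bead reagent, then separately the bath reagent. Score pattern, speed and gathering individually. A change in just one run implicates that reagent. We will credit our surfactant only with what vanishes or clearly weakens in both.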